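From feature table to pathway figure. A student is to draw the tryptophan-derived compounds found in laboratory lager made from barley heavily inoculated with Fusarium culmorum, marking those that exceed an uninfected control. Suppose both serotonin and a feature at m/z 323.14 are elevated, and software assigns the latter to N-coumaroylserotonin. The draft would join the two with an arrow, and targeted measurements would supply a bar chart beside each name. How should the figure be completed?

A formula and a similar MS/MS spectrum can belong to more than one compound, even when one candidate fits a pathway neatly. In this kind of lager, serotonin matches its standard, but the elevated C19H18N2O3 feature is not N-coumaroylserotonin. The two have different retention times, and the feature's acyl ion lies at m/z 131.05 while the standard's lies at 147.04. The draft arrow would lead to the wrong compound.

Before labeling the box, fragment 323.14 in the extract alone and in extract spiked with authentic N-coumaroylserotonin. Examine retention and the acyl ion specifically. The software's name requires agreement in both, and a native peak that elutes apart and gives 131.05 rules it out.

The bar chart depends on the same comparison, because the standard's 323.1 → 147.04 could miss this peak. Try 323.1 → 131.05 first, and check its sensitivity and selectivity with infected-malt and control lagers before collecting the chart data.

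The compound is likely a cinnamoyl amide, although its amine could be an oxygenated serotonin or another oxidized tryptamine. Leave out the solid arrow and label the box "putative oxygenated cinnamoyl-serotonin derivative."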